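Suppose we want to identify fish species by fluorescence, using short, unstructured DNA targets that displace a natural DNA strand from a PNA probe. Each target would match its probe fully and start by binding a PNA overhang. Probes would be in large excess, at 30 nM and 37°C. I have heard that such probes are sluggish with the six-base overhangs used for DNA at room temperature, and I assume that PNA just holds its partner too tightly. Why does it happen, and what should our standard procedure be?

At 37°C, DNA-driven displacement from a PNA–DNA duplex keeps getting faster as the overhang, or toehold, grows to ten bases, where the rate constant only approaches 10⁵ M⁻¹s⁻¹. The plateau near six bases familiar from room-temperature DNA work is absent. This description comes from a single family of unstructured sequences.

The behaviour is firmer than its explanation. The difficulty of breaking PNA–DNA pairs, together with the higher temperature, is the best candidate. However, that family's toehold might just be a weak binder at 37°C, in which case PNA would have little to do with it. The procedure is the same either way.

1. Design a ten-base toehold. This is the most important step, since six bases sacrifice speed and can make an unfinished reaction resemble a faint species signal.

2. If the probe is too long, shorten the duplex. Removing four base pairs there hardly affects the rate.

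3. Keep the displaced strand as natural D-DNA. Natural targets displace mirror-image L-DNA more slowly, by more than tenfold at six toehold bases.

4. Check the match in and beside the toehold, because a mismatch there can cost a hundredfold or more in rate.

5. Estimate the time to 90% reaction as 2.3/(kC), where k is the rate constant and C is the excess PNA–DNA duplex concentration. At 30 nM, 10⁵ M⁻¹s⁻¹ gives about 13 minutes and 3 × 10⁴ M⁻¹s⁻¹ about 43. Use these to book the instrument.

6. Time every new probe in its working buffer, since a fish sequence need not follow those figures. Run DNA targets pairing with six, eight and ten toehold bases beside a no-target control, for at least an hour and until all signals settle. Use RNA for this step if the real target is RNA, which can react up to about a hundredfold faster.

7. Adopt ten bases unless a shorter toehold is no slower, and write the reading window into the assay sheet from the measured time to 90% of the final signal.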